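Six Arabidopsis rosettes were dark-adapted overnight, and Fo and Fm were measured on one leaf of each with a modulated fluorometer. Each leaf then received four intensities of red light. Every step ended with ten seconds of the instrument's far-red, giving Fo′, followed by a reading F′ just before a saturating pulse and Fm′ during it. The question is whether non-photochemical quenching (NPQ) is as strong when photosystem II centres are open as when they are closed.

A hasty comparison of Fo with Fo′ can make open-centre quenching look far too weak. To see why, express photochemistry P and quenching N relative to the other decay rates. Then Fo = Fm/(1 + P), Fo′ = Fm/(1 + P + Nopen) and Fm′ = Fm/(1 + Nclosed). Rearranging gives

Nopen = (Fo/Fo′ − 1) × Fm/Fo and Nclosed = Fm/Fm′ − 1.

However, the detector reports g × (fluorescence + S), where S comes from photosystem I and g exceeds one if built-in far-red raises the measuring-light intensity. Because P is large, Fo′ lies barely below Fo, and a slight inflation erases much of the gap.

Therefore measure g as the far-red on/off signal ratio of an inert fluorescent standard, checking offsets with a non-fluorescent blank. Divide readings taken under far-red by g. Subtract S from every reading, trying values around 30% of Fo.

Finally, if Nopen = r × Nclosed, fully reopened centres obey

Fm/F′ − 1 = P + r × (Fm/Fm′ − 1).

Fit this line for each leaf. Its intercept should approach Fm/Fo − 1, and its slope should match the direct ratio. Since F′ immediately precedes Fm′, relaxation cannot explain a slope below one.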